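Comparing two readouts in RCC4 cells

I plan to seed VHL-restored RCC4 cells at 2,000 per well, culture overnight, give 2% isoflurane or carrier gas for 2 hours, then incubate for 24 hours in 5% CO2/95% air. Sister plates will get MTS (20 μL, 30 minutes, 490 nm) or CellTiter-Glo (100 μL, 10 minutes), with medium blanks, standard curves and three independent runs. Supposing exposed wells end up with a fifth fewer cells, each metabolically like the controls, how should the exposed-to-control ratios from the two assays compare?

Both assays should give an exposed-to-control ratio of about 0.8 after blank subtraction, agreeing within ordinary experimental scatter.

MTS measures the cells' capacity to reduce a tetrazolium salt, while CellTiter-Glo measures their ATP. Each signal is the number of cells multiplied by a contribution per cell. Since you are supposing that the cells are metabolically alike, that contribution cancels in the ratio, leaving four fifths in both cases. A few thousand cells per well should fall within the linear range of both assays, as your standard curves will show.

One might wonder whether isoflurane could disturb the detection chemistry, particularly since volatile anaesthetics can inhibit firefly luciferase. For that to matter, an appreciable amount would have to remain when you add the reagents. However, isoflurane is very volatile and poorly soluble in water, and it leaves a shallow layer of medium over roughly minutes to tens of minutes. After 24 hours in anaesthetic-free gas, essentially none will be left to affect either luciferase or tetrazolium reduction.

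The raw values will look very different, and MTS may be somewhat noisier because a 30-minute incubation gives a modest absorbance above the medium blank. Calculate the ratio within each run, then compare the three pairs of values. You should see a decrease of about 20% by both methods, reflecting the real difference in cell number.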